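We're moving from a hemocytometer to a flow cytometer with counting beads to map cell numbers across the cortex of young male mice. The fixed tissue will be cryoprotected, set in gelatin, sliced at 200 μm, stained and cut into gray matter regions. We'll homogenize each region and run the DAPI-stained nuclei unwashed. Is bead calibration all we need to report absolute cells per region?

No. Beads tell you the concentration of nuclei in the tube, but they say nothing about which tissue reached it. With your preparation, expect the regional sum to fall about a quarter to a third short of the opposite cortex processed whole. Skipping washes doesn't prevent that.

Keep one hemisphere from each mouse away from the microtome, and run its whole cortex with the same beads and gates. Make the outline and handling of white matter agree between sides. For a few animals, also run the sliced side's white matter and offcuts from within that outline, and add them to your sum.

No gap means no correction. If the extra tubes account for the difference, restore only the gray matter you missed. If a steady deficit is left, first try F = whole cortex count / matched sliced count. Multiply each animal's regions by its own F before averaging, which assumes that all regions lost the same proportion. Report the raw bead-based counts and each F with the results.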